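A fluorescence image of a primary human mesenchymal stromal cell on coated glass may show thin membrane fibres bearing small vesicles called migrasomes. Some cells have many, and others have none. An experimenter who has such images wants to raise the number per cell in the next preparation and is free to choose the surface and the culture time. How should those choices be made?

Begin with how a migrasome comes to be counted. A cell margin withdraws, membrane anchored to the surface is drawn into a fibre, and a vesicle swells on it. The vesicle must then remain attached until fixation.

Margins withdraw in two circumstances: at the rear of a travelling cell, and around a cell that stays put. As simple bookkeeping,

N = M + S − L,

where N is the attached count, M is the number formed through migration, S is the number formed through stationary retraction, and L is the number lost.

Picking fibronectin because it supports migration considers only M. Another surface can give a larger N by raising S or lowering L. Poly-L-lysine tends to outyield fibronectin, collagen IV and laminins in these cells, probably by gripping fibres more tightly, although which term it changes is unsettled. The procedure follows from this.

1. Coat with poly-L-lysine at 5 µg/cm². For a wetted area A in cm² and a volume V in mL, prepare 5A/V µg/mL.
2. Plate passage 3–5 cells in low-glucose DMEM with 10% fetal calf serum, far enough apart that each network has one owner.
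3. Because L grows with time, fix with paraformaldehyde near 24 hours.
4. Stain with fluorescent wheat germ agglutinin. It marks membranes generally, so validate some vesicles with TSPAN4.
5. To capture S, image the entire perimeter. Count small triangular and large round migrasomes along fibres, at junctions and at tips. Tally detached ones separately.
6. Run fibronectin at 5 µg/cm² alongside in three independent experiments. Compare median counts from over 50 cells per replicate, checking the order each time. Use over 150 cells for the fractions with fibres and with migrasomes.

The last step matters because the evidence is narrow and confined to bone marrow cells. If you need trails or a physiological matrix, choose fibronectin or laminin-411.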